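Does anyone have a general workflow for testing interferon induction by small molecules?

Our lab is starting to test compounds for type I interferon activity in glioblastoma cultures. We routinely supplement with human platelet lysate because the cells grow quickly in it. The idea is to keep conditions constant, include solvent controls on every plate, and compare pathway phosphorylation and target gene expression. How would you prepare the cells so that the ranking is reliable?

Best answer: I would move them to fetal bovine serum (FBS) and measure what that does to the baseline. Human platelet lysate (hPL) can stimulate the very pathway you are scoring, including IRF3, IFN-β and MxA, and even 2.5% sustains signalling. Matching the solvent cannot reveal this. Because fold change equals 1 + signal/baseline, an elevated baseline compresses your hits.

1. Thaw in the familiar medium, then divide the first passage between hPL and 10% FBS lacking heparin.
2. Wait two or three passages, treating that interval as provisional.
3. Sample unstimulated cultures in independent triplicate, at matched density and assay times. Add an FBS-heparin arm if your hPL medium uses heparin.
4. Assess phospho-STAT1, total STAT1, IFN-β and MxA. Reference all 2^(−ΔΔCt) values to the FBS vehicle.
5. Require a low baseline across passages and clear responses to interferon and transfected poly(I:C), then bank the cells and screen in a single FBS lot.

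Support for this effect is limited, and heparin's role is unresolved. If you must use hPL, work at early passage and confirm hits without it.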